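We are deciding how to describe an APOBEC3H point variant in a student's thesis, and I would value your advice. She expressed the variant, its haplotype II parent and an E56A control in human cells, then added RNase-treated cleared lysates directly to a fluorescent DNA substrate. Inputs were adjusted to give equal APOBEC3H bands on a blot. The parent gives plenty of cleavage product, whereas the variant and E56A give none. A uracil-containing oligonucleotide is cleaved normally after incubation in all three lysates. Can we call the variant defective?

Yes, you can say that it has no detectable deaminase activity under these conditions.

An APOBEC3H negative can mislead when GST-tagged haplotype I from insect cells has been eluted from glutathione resin. That step can abolish measurable activity, which is why that fusion is tested on freshly washed beads. Your student's proteins went straight from lysate into the reaction, so there was no elution during which activity could be lost. She has also matched enzyme amounts, dealt with inhibitory RNA and shown that the parent works.

Have her finish with the same assay. She should repeat it from independent transfections, confirm that the blot signals are within the linear range, and keep both the E56A and uracil controls. For each lane, she should subtract background and divide the product intensity by the sum of product and remaining substrate. Diluting the parent lysate into E56A lysate will show how little activity she could have detected. The thesis can then report the variant as falling below that limit.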